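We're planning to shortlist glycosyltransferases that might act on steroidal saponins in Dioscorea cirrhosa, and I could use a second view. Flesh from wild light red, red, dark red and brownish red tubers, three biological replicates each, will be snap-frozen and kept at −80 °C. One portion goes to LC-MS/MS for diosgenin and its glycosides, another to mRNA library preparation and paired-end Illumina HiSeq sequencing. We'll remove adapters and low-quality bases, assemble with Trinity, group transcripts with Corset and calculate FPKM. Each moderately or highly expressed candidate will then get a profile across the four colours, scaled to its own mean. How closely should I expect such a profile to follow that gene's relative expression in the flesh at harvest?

Standard RNA-seq was developed largely on material that yields clean RNA and has a reference genome. Dioscorea cirrhosa tubers are rich in starch and condensed tannins, and the tannins probably vary with colour. They can bind RNA and inhibit enzymes, so darker flesh could give poorer libraries. Low yield alone, however, is largely normalised away. A false profile would require transcript-selective loss or degradation that tracks colour, and damage sufficient to mimic a severalfold change would usually show in RNA integrity, library complexity or 3′ coverage bias. A CTAB/PVP extraction with a reducing agent normally handles such tissue.

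Read counting also relies on knowing which gene each read came from. Wild plants are heterozygous and glycosyltransferases form a large family, so Trinity may split alleles or merge recent duplicates. Most family members nevertheless differ enough for paired reads to distinguish them, and Corset regroups many redundant contigs. This is a concern for occasional near-identical paralogues, and is unlikely to affect the shortlist broadly.

Length, GC content and priming biases can considerably distort comparisons between different genes. Here each gene is compared with itself, so these factors are nearly constant and cancel on scaling to its mean. FPKM could still shift if a few storage transcripts dominated one colour, which is easily checked against TMM-normalised counts.

The profiles should therefore follow relative transcript abundance at harvest closely. For moderately or highly expressed candidates, the direction and overall shape of changes of roughly twofold or more should generally hold, and qPCR on the same flesh would be expected to agree, although exact fold changes and the order of nearly equal groups may differ. With intact RNA, the plan is a sound basis for shortlisting candidates against the saponin measurements.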